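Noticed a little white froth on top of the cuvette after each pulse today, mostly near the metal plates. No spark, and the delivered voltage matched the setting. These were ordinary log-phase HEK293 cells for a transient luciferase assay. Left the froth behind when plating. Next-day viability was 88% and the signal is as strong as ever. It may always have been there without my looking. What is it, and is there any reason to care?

That's gas from electrolysis, and it's normal. The pulse splits a little water at the electrodes, and protein from the cells stabilizes the bubbles into a white froth, often with some dead cell debris mixed in. With no spark, the correct voltage, 88% viability and your usual signal, there's no reason to change anything.

Keep leaving it behind, and move the cells into warm medium promptly, since the pulse also shifts the pH near the plates. It would only deserve attention if it increased sharply alongside popping or falling viability, in which case check the buffer, sample volume and salt in your DNA.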